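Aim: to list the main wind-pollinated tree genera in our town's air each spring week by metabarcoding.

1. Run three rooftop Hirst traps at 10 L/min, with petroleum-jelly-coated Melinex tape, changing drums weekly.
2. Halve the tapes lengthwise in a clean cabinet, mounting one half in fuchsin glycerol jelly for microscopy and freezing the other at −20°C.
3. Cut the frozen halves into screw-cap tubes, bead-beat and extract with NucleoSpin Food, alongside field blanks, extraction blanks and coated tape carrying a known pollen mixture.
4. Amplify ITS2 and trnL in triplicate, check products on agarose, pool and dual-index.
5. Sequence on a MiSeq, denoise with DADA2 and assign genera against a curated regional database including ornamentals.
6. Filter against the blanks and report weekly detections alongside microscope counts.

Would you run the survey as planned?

The petroleum jelly deserves the first look, because it enters the extraction along with the pollen. Grease can coat beads, hold grains against the tape and carry soot and other inhibitors into the lysate, while the Melinex itself may cushion the beating. However, NucleoSpin Food is designed for fatty, inhibitor-rich material, and your known mixture sits on coated tape, so it faces the same obstacles to lysis. Serious inhibition from urban grime should show up as weak products from weeks with plenty of visible pollen.

The mounting medium could also cause trouble, since fuchsin, warm glycerol jelly and slide handling could compromise or contaminate DNA. You split the tape before mounting, so the sequenced half meets none of them. Cutting lengthwise preserves the whole week in both halves. A week on the drum may degrade some DNA, but dry pollen protects it reasonably well, and these markers are fairly short.

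I also considered whether particular trees would disappear during amplification. ITS2 primers can recover some conifers poorly, while trnL cannot separate certain related genera, and plastid DNA content varies among pollens. The two markers cover much of each other's weakness, and the slides would expose a major omission such as pine or the cypress family. Including ornamentals in the database reduces the chance of assigning street trees to their wild relatives.

Sticky tape also catches plant fragments, resuspended grains and pollen blown from far away. That would matter if you were inferring local flowering dates or converting reads into abundance. You are listing the main airborne genera, with microscope counts alongside, so those sources are unlikely to distort the answer. The blanks and dual indexing reasonably address contamination and misassigned reads.

I would run the survey as planned. I am fairly confident that the residual risk lies mostly with rare or closely related genera and will not undermine your weekly list.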